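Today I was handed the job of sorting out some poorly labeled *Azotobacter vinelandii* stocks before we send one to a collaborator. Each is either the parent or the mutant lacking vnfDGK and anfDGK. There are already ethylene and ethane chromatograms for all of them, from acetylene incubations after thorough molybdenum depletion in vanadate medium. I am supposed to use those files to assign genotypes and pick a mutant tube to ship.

My instinct is to label every ethane producer as the parent, but that could mislabel all the mutants. In this medium the deletion strain can give parental ethylene levels and the same roughly 0.6% ethane, because it accumulates NifDK, plausibly containing FeV-co. A silent vial might just be a failed culture.

I will therefore assign genotypes by PCR across both deletions and ship only a confirmed stock. Since evidence for the matching activity is thin, I will then compare the chromatograms by verified genotype and blot for NifDK and VnfK.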